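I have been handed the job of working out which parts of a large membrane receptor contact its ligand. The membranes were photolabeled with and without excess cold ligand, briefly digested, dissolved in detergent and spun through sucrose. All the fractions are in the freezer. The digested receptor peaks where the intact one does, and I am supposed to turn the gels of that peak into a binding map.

That unchanged position tells me little. A nicked receptor could drop a heavily labeled domain in detergent and barely slow down. Evidence for such shedding is thin, so I should check rather than assume. I will run every fraction and the pellet on gels, detecting protein and label. Bands that cold ligand suppresses need sequencing or mass spectrometry, since receptor pieces near the top could lie among other labeled proteins. I will also label and digest purified receptor and load it unfractionated. Labeled bands present there but absent from my peak would suggest shedding. The map waits until then.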